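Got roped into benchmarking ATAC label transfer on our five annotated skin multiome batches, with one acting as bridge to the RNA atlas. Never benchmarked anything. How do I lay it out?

Rotate the bridge. Use one batch as the bridge, hide the RNA and labels of the other four, and map their ATAC as though it were all you had. Then compare the predictions with the hidden annotations. Doing this for all five batches gives 20 bridge and query pairs. If the bridge has already been chosen, make that the main result and use the rotations to show how much the choice matters.

Before running anything, translate the atlas and batch annotations into one vocabulary at two levels, such as keratinocyte and basal keratinocyte. Check that the atlas doesn't contain your batches, and flag pairs sharing a donor, since both flatter the results.

- Compare a few methods. I'd use Seurat bridge integration, gene activity transfer as the baseline without a bridge, and nearest-neighbour transfer in the bridge's LSI space, using labels its RNA received from the atlas. Add scGLUE or MultiVI if you have a GPU and time.
- Run the two bridge methods on both peaks and gene activity scores (gene body plus 2 kb upstream), processing bridge and query identically. Gene activity can give lower error even with a bridge, probably because it is less sparse, though peaks may still win in skin.
- Keep the query out of the preparation. Call peaks on the bridge alone and recount the query fragments against them, without reusing any joint RNA and ATAC embedding.
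- Fix the settings beforehand. Defaults with 30 RNA PCs and LSI components 2 to 30 are a sensible start. If you tune, reserve a batch and exclude it from final scoring.
- Use macro F1 as the main score, because abundant keratinocytes can dominate plain accuracy. Also save per-type recall, confusion matrices, the unassigned fraction, runtime and memory.
- Include two yardsticks. Shuffled atlas labels show chance performance, while a classifier cross-validated on the query's own ATAC shows roughly what is achievable.

Plot one point per query batch for each method and input, averaged over bridges. The 20 pairs aren't independent, so treat small differences cautiously. Your annotations are imperfect too, so inspect markers wherever all methods disagree with them.

Get one pair working end to end first, saving per-cell predictions and scores so you can change metrics without rerunning anything.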